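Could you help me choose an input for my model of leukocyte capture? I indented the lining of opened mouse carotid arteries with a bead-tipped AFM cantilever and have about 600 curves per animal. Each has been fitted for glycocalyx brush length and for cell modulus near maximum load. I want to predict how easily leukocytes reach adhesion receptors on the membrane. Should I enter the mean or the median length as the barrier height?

Your probe lands on a patchwork of coated and bare endothelium. Bare cells often stiffen with depth, which the fit misreads as a short brush on a stiff cell. Either average would therefore put a falsely thin barrier everywhere.

Fit a two-component Gaussian mixture to log length and log deep modulus, and check that the clusters are distinct and map into patches. Then model two surfaces, weighted by their shares of curves. Give the long, soft class its geometric mean length, and give the short, stiff class no mechanically detectable barrier.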